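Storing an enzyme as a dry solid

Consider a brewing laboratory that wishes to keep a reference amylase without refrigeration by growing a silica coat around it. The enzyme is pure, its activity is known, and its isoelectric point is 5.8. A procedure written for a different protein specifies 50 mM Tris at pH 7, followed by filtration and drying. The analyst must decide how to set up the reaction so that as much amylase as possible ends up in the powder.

The buffer for this process, called ensilication, is chosen from the isoelectric point of the entire protein. Tris suits basic proteins with values near 9. Acidic and near-neutral proteins may yield practically no powder, probably because they interact weakly with anionic silica. Attaching a basic domain is no dependable remedy, and magnesium may create a convincing precipitate that leaves the bulk of the protein behind.

For this amylase, begin with 50 mM glycine at pH 7.4, containing no Tris or additives. Capture can then approach completeness. Glycine is a feeble buffer at this pH, so take readings during the reaction.

This recommendation rests on few proteins, and a pilot is always needed. Prepare 1 mL portions of 1 mg/mL enzyme in glycine, Tris, and Tris plus 20 mM calcium chloride, with matching blanks. Introduce prehydrolysed tetraethyl orthosilicate at 1:50, leave for an hour, sediment at 14,500 × g and wash with water. Assay the liquids and apply the formula:

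Capture = 1 − (protein mass in supernatant + protein mass in wash)/(input mass).

Use the condition with the greatest capture for the full preparation.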